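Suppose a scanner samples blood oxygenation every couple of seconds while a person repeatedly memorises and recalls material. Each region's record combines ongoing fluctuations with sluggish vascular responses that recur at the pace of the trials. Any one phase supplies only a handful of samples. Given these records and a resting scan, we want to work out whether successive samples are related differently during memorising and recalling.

A handful of samples cannot support a scaling fit, so join equal, onset-locked segments. Cumulatively sum the demeaned series and remove quadratics in windows of size s. The root-mean-square residual follows F(s) ∝ s^H.

Joining alters the trial rhythm and confines fitting to small scales, where vascular smoothing matters. These are plausible, untested reasons why H generally rises from its intact value towards that of segmented rest.

Subtracting intact H therefore mixes cognition with processing. To hold processing comparable, contrast equally spliced phases and length-matched, shuffled rest segments over identical scales. Do so regionally, because averaging dilutes local effects.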